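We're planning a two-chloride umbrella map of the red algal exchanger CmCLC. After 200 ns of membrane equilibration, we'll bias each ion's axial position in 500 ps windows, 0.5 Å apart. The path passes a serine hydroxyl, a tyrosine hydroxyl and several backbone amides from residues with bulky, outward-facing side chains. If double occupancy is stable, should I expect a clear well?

Most people would ask whether the bilayer has settled, and 200 ns should be ample for that. I'd look instead at the residues that bind through their backbones. Turning a side chain can shift its backbone, and if it turns only now and then, short windows sample different versions of the site in the wrong proportions. The ion histograms can still look excellent.

Your outward-facing residues could behave like this, leaving the well shallow or absent and persuading you that two ions can't bind. That's a suspicion for CmCLC, but in simulations of its relative CLC-ec1, Phe357 can abolish that well although only its amide meets the ions.

So don't count on a well while those side chains are free. Plot their torsions window by window, and flag any that flip rarely or follow occupancy. For each flagged torsion, compute a separate ion map per rotamer, with the same dihedral restraint in every window, taking the angles from your own trajectories. Then compute its torsional profile with zero, one and two ions held in place. A rotamer that deepens the two-ion well should itself be favoured by two ions.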